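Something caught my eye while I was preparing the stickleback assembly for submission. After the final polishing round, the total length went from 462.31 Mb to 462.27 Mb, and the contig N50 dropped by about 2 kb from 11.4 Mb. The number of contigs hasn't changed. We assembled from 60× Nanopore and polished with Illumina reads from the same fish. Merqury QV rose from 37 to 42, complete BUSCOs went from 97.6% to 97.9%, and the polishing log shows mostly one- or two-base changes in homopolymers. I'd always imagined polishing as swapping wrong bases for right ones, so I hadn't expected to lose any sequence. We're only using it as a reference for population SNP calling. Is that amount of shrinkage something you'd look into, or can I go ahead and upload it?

Go ahead and upload it. You lost about 40 kb out of 462 Mb, which is less than 0.01% and entirely ordinary for a polishing round.

Polishing inserts and deletes bases as well as swapping them. Most residual Nanopore errors are small indels, especially homopolymers called a base or two too long or too short, which is just what your log shows being corrected. The insertions and deletions rarely cancel exactly, so the total can move either way. Your net change works out to about one base in every 11,500. At that rate an 11.4 Mb contig would lose roughly 1 kb, so a 2 kb drop in N50, which is just the length of one particular contig, is on the expected scale.

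The other numbers all point to a better assembly. Going from QV 37 to 42 means moving from about one error per 5 kb to one per 16 kb, or roughly 63,000 fewer erroneous bases, which fits comfortably with a change of this size. The small BUSCO gain is what you'd expect from repairing frameshifts, and the unchanged contig count shows that none were dropped. I wouldn't polish again, since further rounds gain little and can start introducing errors in repeats.

In the submission, report the statistics from this final FASTA and give the polisher and its version. It is worth mentioning that the QV was measured with the polishing reads, if it was, because that makes it slightly optimistic.

For the SNP calling, the main practical point is that those small indels have shifted the coordinates. Rebuild your indexes, and regenerate or lift over any annotation or repeat mask made on an earlier version. If you can, wait until the archive has accepted the assembly before mapping the whole population, since its screening can prompt trimming and the released sequences get accession names. That way your VCFs will match the public reference exactly.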